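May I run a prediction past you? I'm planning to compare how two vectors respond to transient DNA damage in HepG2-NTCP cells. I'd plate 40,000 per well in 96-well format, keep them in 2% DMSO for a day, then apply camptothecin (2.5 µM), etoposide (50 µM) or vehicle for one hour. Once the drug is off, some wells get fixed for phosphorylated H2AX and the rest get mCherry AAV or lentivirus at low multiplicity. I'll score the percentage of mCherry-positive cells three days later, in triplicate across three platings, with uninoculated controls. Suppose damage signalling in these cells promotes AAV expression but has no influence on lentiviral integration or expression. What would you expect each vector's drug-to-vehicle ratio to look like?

Percent-positive transduction assays are usually worked out in healthy, growing cultures, and comparing them assumes that the groups divide and survive similarly. That deserves a thought here, because both drugs can arrest cells. If vehicle cells kept multiplying, they would dilute AAV episomes while passing on lentiviral proviruses, so arrest alone could favour AAV. However, 40,000 cells per well is roughly 125,000 per cm², and that density together with 2% DMSO should leave limited room for differential growth. Any contribution should be modest and in the direction you already expect. Lentivirus also transduces nondividing cells, so arrest should not greatly reduce its percentage. Some cell loss is possible after a one-hour pulse, but it would have to be substantial and selective for transduced cells to distort the comparison.

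Slow growth raises the opposite question of whether the drugs will cause enough damage. Camptothecin is most effective during replication, so it may give a weaker or patchier response. It also causes transcription-associated damage, though, and 50 µM etoposide produces breaks outside S phase. Your phosphorylated H2AX wells will check this directly.

Under your supposition, I would expect drug-to-vehicle ratios clearly above one for AAV and close to one for lentivirus with both drugs. The size of the AAV increase cannot be predicted from the design, and etoposide may give the larger one. Low multiplicity leaves room to see that rise, and a nuclear count at scoring will show whether cell numbers stayed comparable.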